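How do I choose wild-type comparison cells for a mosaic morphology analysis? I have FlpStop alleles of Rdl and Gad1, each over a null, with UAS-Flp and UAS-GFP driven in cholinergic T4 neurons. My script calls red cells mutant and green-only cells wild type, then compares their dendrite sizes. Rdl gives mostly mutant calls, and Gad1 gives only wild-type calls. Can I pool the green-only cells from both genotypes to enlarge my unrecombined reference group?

Do not pool them, because green-only does not establish that a cell is unrecombined. T4 neurons use acetylcholine, and a reporter in Gad1 may stay off wherever that locus is silent. Many of those supposed reference cells could carry inverted cassettes. Rdl is different because it encodes a receptor that cholinergic cells can express.

First confirm the expression of each gene in T4 from transcript data. Next, combine the Gad1 allele with nSyb-GAL4 and UAS-Flp. Patterned red labelling there, together with your working Rdl cross, shows that the components function and that the darkness belongs to Gad1 in T4. If the broad cross is also dark, check the stock and crossing scheme.

Change the script to call dark cells "unlabelled". For each brain, double-positive cells divided by green cells gives only a lower bound on inversion. Silencing is an unproven explanation, so use orientation-specific PCR on sorted green-only cells if you need their status.

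For your dendrite comparison, use flies of each matching genotype without Flp as the unrecombined reference.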